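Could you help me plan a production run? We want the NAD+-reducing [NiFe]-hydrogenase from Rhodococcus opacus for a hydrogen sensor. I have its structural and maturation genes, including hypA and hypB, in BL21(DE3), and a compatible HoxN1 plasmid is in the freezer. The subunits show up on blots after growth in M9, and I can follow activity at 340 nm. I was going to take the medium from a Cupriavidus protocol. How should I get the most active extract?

Borrowing a related enzyme's medium is customary, but it commits you to a nickel concentration that may not transfer. Cupriavidus soluble hydrogenase in M9 autoinduction is satisfied by 1 µM even without a permease, and 25–100 µM is useless or detrimental. The regulatory enzyme under IPTG induction can benefit from 100 µM despite having a permease. The difference is unexplained and results vary by lab, so measure the response for your enzyme.

1. Prepare triplicate cultures with 0, 0.3, 1, 5, 25, 100 and 500 µM NiCl2. This is the essential step, so keep both the low and high doses.

2. Give maturation time, since IPTG can yield inactive soluble hydrogenase. Try M9 autoinduction with 0.1% glucose, 2% glycerol, 0.8% lactose, 5% LB, 100 µM ferric ammonium citrate and 1 µM riboflavin, at 22–25°C for 36–40 hours. These are Cupriavidus conditions, so treat them as provisional.

3. Record growth and compare doses at matched harvest times. Sample several times, because a few extra hours can cost most of the activity.

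4. Lyse under argon with 50 mM succinate. Follow H2-dependent NAD+ reduction, including 5 µM NADH to remove the lag.

5. Calculate U/mg as (ΔA340 per minute × assay volume in mL)/(6.22 × path length in cm × mg protein). Adopt the lowest dose that reaches the top of the curve.

6. Repeat the series with HoxN1. It can raise the soluble Cupriavidus enzyme's activity two- to threefold, a gain that extra nickel does not supply. With the permease present, however, 25–100 µM harms both activity and growth in that system, so choose the dose afresh.

If every culture gives weak activity, examine induction, harvest and lysis before committing to the production run.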